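Anyone adding equal numbers of two bacterial strains to macrophages expects a fair comparison. But the cells can engulf more of one, which probably boosts the inflammatory response and disguises how weakly each of those bacteria stimulates it.

Brain imaging has a counterpart. An index of water movement beside vessels is inflated by nerve fibres running the same way, so anatomy can pass for better fluid movement. Each score appears to have an unintended contributor.

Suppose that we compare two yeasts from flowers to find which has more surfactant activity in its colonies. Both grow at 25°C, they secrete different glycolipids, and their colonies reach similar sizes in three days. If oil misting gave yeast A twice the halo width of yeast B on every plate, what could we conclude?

Different substances are being judged on one indirect scale, where an advantage in a side property can pass for greater strength.

| Score | Intended property | Extra contributor |
|---|---|---|
| Inflammatory response | Stimulation per bacterium | Uptake |
| Imaging index | Movement beside vessels | Crossing fibres |
| Halo width | Surfactant activity | Mobility on agar |

We could conclude that A's surfactant reaches farther. Calling B less active might be wrong.

In staphylococci, a strain with a smaller halo can yield the most active extract, probably because its poorly soluble peptides stay nearby. For yeasts this remains a suspicion to check. Suspend each unsprayed colony in 500 µL of water, and measure a 20 µL drop after a minute on Parafilm, including water and 1% SDS controls. Give a single ranking only if drops and halos agree across three independent cultures.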